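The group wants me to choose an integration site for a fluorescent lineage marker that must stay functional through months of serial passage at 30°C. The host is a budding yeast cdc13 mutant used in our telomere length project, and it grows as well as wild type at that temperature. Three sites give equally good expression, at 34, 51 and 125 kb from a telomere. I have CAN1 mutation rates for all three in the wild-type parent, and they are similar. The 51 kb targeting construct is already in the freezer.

Those rates came from cells with intact caps, and two of the sites are within reach of resection in a capping mutant. Our host can grow perfectly well while a subset of cells exposes more than 70 kb as mutation-prone single strands. I should budget for marker-inactivating mutations arising about seven times faster at 34 kb and four times faster at 51 kb. The penalty should end near 90 kb, so I choose 125 kb, even though it means new cloning.

Those distances are known for just one allele and arm, which makes a check worthwhile before months of passaging. I will move the three CAN1 insertions into the host, with native CAN1 deleted, and grow at least twelve cultures of each at 30°C beside the parental versions. Stocks and selection plates stay at 23°C. After solving μ = f/ln(Nμ) from mutant frequency f and final population N, I will compare median rates and their 95% confidence intervals. I will approve 125 kb if host and parent agree closely there.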